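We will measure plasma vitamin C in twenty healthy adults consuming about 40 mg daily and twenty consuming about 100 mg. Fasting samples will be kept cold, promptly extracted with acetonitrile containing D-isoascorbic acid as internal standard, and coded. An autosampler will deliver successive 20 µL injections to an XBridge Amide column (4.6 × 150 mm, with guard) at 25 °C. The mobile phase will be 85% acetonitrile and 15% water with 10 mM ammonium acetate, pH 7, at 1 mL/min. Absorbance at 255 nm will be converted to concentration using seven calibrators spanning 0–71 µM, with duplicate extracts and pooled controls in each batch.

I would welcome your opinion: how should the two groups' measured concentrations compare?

Intakes of 40 and 100 mg daily span the steep part of the relationship between intake and plasma vitamin C, so the true concentrations should differ roughly twofold. An analytical error would have to be large to hide that.

Plasma extracts and calibrators may oxidise at different rates while awaiting injection. However, isoascorbate oxidises much like ascorbate and shares each vial, so their ratio largely compensates. Pooled controls would reveal substantial drift.

Plasma also contains urate and other absorbing compounds absent from simple calibrators. Overlap with either measured peak, including late elution from a previous injection, would not cancel. However, an amide column at 85% acetonitrile is suited to retaining and separating these polar compounds, including the two epimers. Plasma run with and without internal standard would confirm this, and minor overlap would shift both groups without erasing their difference.

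The 100 mg group should therefore measure clearly higher, with a mean of roughly 50–60 µM against roughly 20–30 µM for the 40 mg group, and some overlap between individuals. Any sample above 71 µM should be diluted and rerun.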